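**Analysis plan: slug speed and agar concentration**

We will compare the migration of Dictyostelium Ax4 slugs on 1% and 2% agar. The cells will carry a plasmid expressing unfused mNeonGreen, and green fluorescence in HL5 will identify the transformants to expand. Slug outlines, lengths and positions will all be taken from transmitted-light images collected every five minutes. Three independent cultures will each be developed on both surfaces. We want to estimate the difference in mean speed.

The usual approach is to choose transformants by their brightness during growth and carry them straight into development. Its flaw is that bright amoebae do not guarantee bright slugs. In Ax4, plasmid-expressed mNeonGreen can largely fade by that stage when it is unfused or follows a partner. Experience varies between laboratories, so studies that measure green signal in slugs should check their own constructs.

Here, fluorescence has finished its job while the cells are still growing, when mNeonGreen works well. Every slug measurement comes from transmitted light, and a dark slug will be tracked just as well as a bright one. We will therefore keep the plasmid and add no fluorescence check.

We will outline each slug, follow its centroid, and calculate speed as path length divided by elapsed time. Tracks will end when a slug collides, leaves the field or begins to culminate. Speeds will be averaged for each culture on each surface, and we will report the mean paired difference with its confidence interval.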